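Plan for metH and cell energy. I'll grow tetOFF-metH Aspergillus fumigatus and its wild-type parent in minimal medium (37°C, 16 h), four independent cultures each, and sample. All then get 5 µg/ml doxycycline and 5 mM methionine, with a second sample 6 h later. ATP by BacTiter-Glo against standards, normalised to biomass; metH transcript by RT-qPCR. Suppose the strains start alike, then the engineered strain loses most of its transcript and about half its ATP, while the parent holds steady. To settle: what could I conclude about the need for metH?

The obvious reading is that established mycelium needs metH expression to maintain its ATP, even with methionine supplied. The strains start alike, and ATP falls only in the one that loses the transcript.

Could doxycycline itself be responsible? Tetracyclines can inhibit mitochondrial translation, which would push ATP in the same direction. To explain this result, though, 5 µg/ml would have to halve ATP within 6 h, and the parent gets that same dose for the same time in the same medium without losing any. The engineered strain would therefore have to be much more sensitive to the drug for some reason unrelated to metH. The tetOFF cassette provides a doxycycline-responsive transcriptional regulator, and gives me no reason to expect greater drug accumulation or more sensitive mitochondrial ribosomes. The matching starting ATP also argues against an existing energy defect from the construct. Direct drug toxicity is not a credible explanation for a drop this large, and the steady parent likewise accounts for the added methionine and the extra 6 h in culture.

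So the obvious reading holds. Provided the drop is consistent across the four cultures, I could conclude that repressing metH roughly halves ATP per unit biomass within 6 h, and that 5 mM external methionine does not prevent this. Under these conditions, A. fumigatus needs metH to sustain normal ATP levels, and supplying the enzyme's product is not enough to replace it.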